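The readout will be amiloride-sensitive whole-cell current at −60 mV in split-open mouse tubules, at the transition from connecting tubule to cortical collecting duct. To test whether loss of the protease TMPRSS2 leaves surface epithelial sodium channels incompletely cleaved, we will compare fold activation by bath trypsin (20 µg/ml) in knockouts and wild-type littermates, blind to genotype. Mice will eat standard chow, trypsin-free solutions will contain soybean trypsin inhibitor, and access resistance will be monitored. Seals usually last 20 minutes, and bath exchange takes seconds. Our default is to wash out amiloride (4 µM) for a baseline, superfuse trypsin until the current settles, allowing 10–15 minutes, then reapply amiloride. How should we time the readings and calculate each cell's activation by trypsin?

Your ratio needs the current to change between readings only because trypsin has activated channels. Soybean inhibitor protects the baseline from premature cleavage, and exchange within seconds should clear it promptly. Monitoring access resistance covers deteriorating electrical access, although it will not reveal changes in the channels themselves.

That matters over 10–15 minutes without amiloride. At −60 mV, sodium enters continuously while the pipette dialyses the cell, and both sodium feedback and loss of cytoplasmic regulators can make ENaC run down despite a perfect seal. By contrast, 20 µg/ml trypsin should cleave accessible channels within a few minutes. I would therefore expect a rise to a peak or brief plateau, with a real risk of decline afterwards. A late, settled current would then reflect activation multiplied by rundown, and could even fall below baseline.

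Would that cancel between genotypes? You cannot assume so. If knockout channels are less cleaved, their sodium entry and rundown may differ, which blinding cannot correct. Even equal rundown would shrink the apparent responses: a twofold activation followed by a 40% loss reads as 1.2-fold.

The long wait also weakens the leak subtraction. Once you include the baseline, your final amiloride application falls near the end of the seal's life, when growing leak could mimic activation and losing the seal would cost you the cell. An early reading eases both problems, but before choosing a stopping rule I should consider whether the current could also grow without trypsin. If it can, waiting for each cell to stop rising would let weak responders collect the most drift, and I would count that as cleavage. Reading every cell at one time allows an exactly matched control.

Which way these cells drift is something only measurement can tell us, and the evidence so far is limited. At the junction of connecting tubule and collecting duct, the current commonly runs up slowly by itself, enough to be confused with a modest wild-type response. The trypsin effect is typically greatest after roughly three to five minutes and wanes afterwards.

I would remove and restore amiloride on a regular two-minute cycle, giving every reading its own leak subtraction. After two baseline cycles, add trypsin to both solutions. Divide the amiloride-sensitive current three minutes into trypsin by that measured one minute before it. Give separate cells of each genotype a mock exchange on the identical schedule, and subtract their mean ratio from each treated cell's ratio.

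Continue for a few more cycles and overlay the two time courses, which should distinguish rapid activation from gradual run-up. Then compare the corrected values between genotypes, with cells nested within mice.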